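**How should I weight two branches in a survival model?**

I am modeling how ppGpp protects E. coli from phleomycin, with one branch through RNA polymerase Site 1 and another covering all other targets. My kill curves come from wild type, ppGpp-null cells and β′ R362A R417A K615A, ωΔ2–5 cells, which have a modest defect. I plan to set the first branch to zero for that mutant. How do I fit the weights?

**Best answer**

That zero is unjustified and could shift much of Site 1's weight into the other branch. Your allele retains most of the guanine pocket and may still bind ppGpp. Collect curves for β′ K615A I619A D622A Q623A with ω unchanged, which removes base recognition. Fix its branch at zero only after confirming that its purified elongation complexes have lost ppGpp binding relative to wild type. Then fit Site 1's weight from the gap between wild type and this mutant. Expect sensitivity near the null's, leaving little for the second branch.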